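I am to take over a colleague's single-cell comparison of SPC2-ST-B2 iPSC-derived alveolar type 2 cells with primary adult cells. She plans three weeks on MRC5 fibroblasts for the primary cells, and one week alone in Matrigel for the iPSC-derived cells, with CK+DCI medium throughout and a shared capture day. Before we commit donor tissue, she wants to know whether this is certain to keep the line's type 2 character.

I can tell her that the design works for this line. Adding MRC5 in CK+DCI would lower SFTPC and produce a KRT17-high subset within the week. Grown alone, the cells keep SFTPC and correlate highly with primary cells, though they divide more and are less mature. I can't promise zero drift, because KRT17 and KRT8 creep up over two weeks even without feeders, if less than with them. So I'll keep her 21-day and seven-day starts, and sort live cells without an SFTPC reporter gate so that any drift stays visible.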